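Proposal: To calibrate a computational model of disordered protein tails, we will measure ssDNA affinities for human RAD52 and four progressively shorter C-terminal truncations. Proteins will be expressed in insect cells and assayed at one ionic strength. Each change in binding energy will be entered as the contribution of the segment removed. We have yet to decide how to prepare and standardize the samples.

Review: This subtraction assumes that shortening a subunit leaves the larger particle otherwise unchanged. Where a protein populates two structures, however, measured affinity is a weighted average, and an edit can move the weights without touching either structure's binding.

RAD52 can occur as open rings and as closed rings with roughly a tenth of the affinity. C-terminal truncation can promote closure, which alone could weaken apparent binding by up to about eightfold, on a rough estimate. Your model would absorb that as an attraction between tail and DNA.

I recommend standardizing by ring form, which SDS-PAGE, intact mass and circular dichroism cannot report. Few deletions have been examined and the mixture is not seen in all labs, so profile all five proteins. Use high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant and a 0.2–0.6 M NaCl gradient, with electron microscopy class averages to identify the peaks. Where both forms occur, fit two Gaussians and report the open fraction separately. Give the model only affinities from matching pools, ideally open ones, counting ten subunits per open ring and eleven per closed.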